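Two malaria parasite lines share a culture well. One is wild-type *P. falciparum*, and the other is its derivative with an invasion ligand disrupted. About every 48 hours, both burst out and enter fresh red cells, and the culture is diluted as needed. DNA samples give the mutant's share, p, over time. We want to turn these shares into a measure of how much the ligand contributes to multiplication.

The customary answer is one slope from one medium, which wrongly assumes that the slope belongs to the gene alone.

Let mutant and parent multiply by K(m) and W(m) per cycle in medium m. Dilution removes both proportionally, so each cycle multiplies their ratio by K(m)/W(m). After t cycles,

ln[p/(1−p)] = ln[p₀/(1−p₀)] − s(m)t, where s(m) = ln[W(m)/K(m)].

The medium cancels only if it scales both multiplication rates equally. For ligand mutants this can fail badly: s may be almost zero with AlbuMAX and large with human serum. How often this happens is unknown, and AlbuMAX data contain no term for serum. We must therefore measure both.

To isolate the supplement, run replicate 1:1 ring mixtures concurrently in 0.5% AlbuMAX II and 10% compatible, non-immune serum, matching everything else. The equation assumes steady rates, so first adapt each line separately to each medium for two cycles. Sample from cycle zero through seven, and fit calibrated, quantifiable values of p for each well. The negative slopes estimate s(m), and the cycle-by-medium interaction tests whether the two costs differ.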